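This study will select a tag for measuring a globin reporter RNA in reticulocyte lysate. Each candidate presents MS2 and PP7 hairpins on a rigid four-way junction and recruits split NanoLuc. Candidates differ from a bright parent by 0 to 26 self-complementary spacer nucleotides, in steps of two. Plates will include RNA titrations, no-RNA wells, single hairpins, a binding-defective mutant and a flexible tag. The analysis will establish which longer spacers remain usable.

The predictor will be rotation relative to the parent. We will fold each full candidate and count added base pairs, expecting one for every two added nucleotides. Each pair contributes approximately 33 degrees and 0.28 nm. Applying those values per nucleotide would mislabel a half turn as a full turn and could invert the ranking.

The response will be luminescence divided by the no-RNA value, at matched RNA amounts below the range where excess RNA lowers signal. Single hairpins and the mutant must remain dark, and the flexible tag will serve as a benchmark.

We will not fit a steady decline or treat the first dark spacer as an upper limit. Misaligned hairpins can eliminate signal despite flexible protein linkers, whereas aligned hairpins farther apart should retain some. We therefore expect a minimum near 8 to 12 added nucleotides and partial recovery near 18 to 22.

Because support for this model is limited to one scaffold family, selection will follow the observed rebound. Dark candidates will be checked for misfolding, and a curve without recovery will be reported as compatible with distance alone.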